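At the underside of a blood vessel cell, where it grips the dish, the protein DLC1 can stop a molecular switch called Rho from turning on. Grind up the cell and the inhibition disappears from view, swamped by active Rho from elsewhere. Imaging just the bottom membrane reveals it.

An antibody can be equally undiscriminating. Some recognize a protein whether it bears one phosphate or two. When a drug converts the double form to the single, the signal may hardly budge, suggesting resistance. Mass spectrometry distinguishes the forms. Both assays fail by reporting one number for things that behave differently.

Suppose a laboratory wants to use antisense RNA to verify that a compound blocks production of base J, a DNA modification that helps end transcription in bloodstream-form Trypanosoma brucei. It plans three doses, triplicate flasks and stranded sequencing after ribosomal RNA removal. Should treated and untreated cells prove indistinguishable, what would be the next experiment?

Removing ribosomal RNA leaves a broad assortment, much as grinding up a cell does, and a change in one constituent can get lost. Such libraries hold 10–100 times more background antisense than those made by capturing RNA with poly(A) tails. This is probably why J loss barely alters them, although it produces clear peaks near termination sites in the tailed fraction, our equivalent of the cell's underside. A working compound could be discarded.

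Capture has its own blind spot, however. It largely misses the widespread rise that follows loss of the histone variant H4v, which ribosomal depletion detects.

The laboratory should therefore keep its depleted libraries and make stranded poly(A) libraries from the same RNA, including a line without J as a positive control. It should divide treated by untreated coverage separately for each preparation. A compound that removes enough J should produce poly(A) peaks where the control does.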